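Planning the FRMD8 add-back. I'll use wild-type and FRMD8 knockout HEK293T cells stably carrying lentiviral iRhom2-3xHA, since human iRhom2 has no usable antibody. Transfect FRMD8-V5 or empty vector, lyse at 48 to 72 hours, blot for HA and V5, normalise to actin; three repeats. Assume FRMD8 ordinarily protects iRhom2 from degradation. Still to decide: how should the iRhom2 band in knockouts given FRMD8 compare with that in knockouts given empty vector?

I start with iRhom2 being made from the integrated construct, which should supply it at the same rate in both sets of knockout wells. It enters the ER, and some travels onward, where without FRMD8 it is more readily degraded. Could overexpression create an artificial need for FRMD8? That would require the excess protein to be protected in a way native protein is not, whereas the premise is that protection is normal. More plausibly, surplus iRhom2 lingers in the ER and adds a background that shrinks the difference without reversing it.

Next, I consider which iRhom2 meets the restored FRMD8. Untransfected cells contribute unrescued protein, but HEK293T cells usually transfect well, and 48 to 72 hours allows time for accumulation. As a rough example, a threefold recovery in 70% of cells still gives a 2.4-fold increase overall.

Finally, some of this membrane protein could be left in the pellet or aggregate on boiling. With detergent extraction and gentle heating, I see no reason for losses selective enough to cancel the rescue.

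I expect a stronger iRhom2-HA band, relative to actin, in knockouts given FRMD8-V5 than in those given empty vector, moving towards the wild-type level, with V5 confirming the add-back.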